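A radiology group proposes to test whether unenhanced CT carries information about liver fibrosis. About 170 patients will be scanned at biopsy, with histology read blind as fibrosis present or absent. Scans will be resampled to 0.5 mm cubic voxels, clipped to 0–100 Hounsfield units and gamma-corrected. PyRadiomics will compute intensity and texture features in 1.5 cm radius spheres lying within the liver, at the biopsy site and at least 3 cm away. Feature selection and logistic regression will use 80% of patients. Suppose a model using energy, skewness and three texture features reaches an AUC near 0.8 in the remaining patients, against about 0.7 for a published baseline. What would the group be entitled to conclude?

Let's start with energy, which sums squared intensities and so grows with voxel count. Could the model be reading region size? We have a fixed 1.5 cm radius, spheres wholly within the liver and identical 0.5 mm voxels, giving about 113,000 voxels every time. Clipping changes values without removing voxels. Size therefore cannot separate patients, and energy simply tracks mean squared intensity after processing.

Next we ask what drives that intensity and texture. Fat lowers attenuation and can accompany fibrosis, so part of the signal could come from steatosis. That would still be predictive information, but we could not say that the features measure collagen. The biopsy fat grades would let us examine this.

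Now we size up the comparison. Holding out 20% leaves about 34 patients, however many spheres each contributes. With reasonably balanced classes, an AUC of 0.8 has a rough 95% interval of 0.65 to 0.95. That sits above chance but comfortably includes 0.7. If the baseline figure comes from another cohort, differences in patients also enter the comparison.

So we can conclude that unenhanced CT carries information associated with biopsy-defined fibrosis in this population, with moderate discrimination in held-out patients and no contribution from sampled volume. That answers the group's question. The advantage over the baseline is only suggestive, and establishing it would take both models run on the same, larger external cohort.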